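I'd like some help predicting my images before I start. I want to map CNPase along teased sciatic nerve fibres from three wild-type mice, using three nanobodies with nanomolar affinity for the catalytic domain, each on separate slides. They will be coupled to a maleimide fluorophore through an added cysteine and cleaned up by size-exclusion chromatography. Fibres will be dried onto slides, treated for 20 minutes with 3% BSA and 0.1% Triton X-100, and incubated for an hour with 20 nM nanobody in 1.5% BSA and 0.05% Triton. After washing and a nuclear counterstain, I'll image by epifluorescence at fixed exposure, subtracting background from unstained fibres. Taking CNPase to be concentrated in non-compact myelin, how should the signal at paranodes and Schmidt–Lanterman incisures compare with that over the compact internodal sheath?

The signal depends on where CNPase lies, whether the nanobody reaches it, and whether both remain through washing. Paranodal loops and incisures contain cytoplasm bounded by non-compact membrane, whereas compact myelin largely excludes the enzyme.

Access is the first concern, since mild Triton treatment opens myelin incompletely. Reversing the pattern would require these cytoplasmic channels to remain almost sealed. However, drying disrupts membranes, detergent is present for 80 minutes, and a roughly 15 kDa probe enters much more readily than an antibody. The deepest turns may be underlabelled, but poor penetration into compact myelin would only reinforce the expected contrast.

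Loss during processing is the second concern, as no fixation is described. CNPase is lipid-anchored, associates with the cytoskeleton and is partly resistant to Triton, so wholesale extraction from dried fibres is unlikely. Some monovalent nanobody will dissociate during washing, but this should dim all sites roughly proportionally.

Finally, epifluorescence collects light through the whole fibre. CNPase in the outer Schwann cell cytoplasm and inner non-compact membrane will therefore overlie the compact sheath, and subtracting unstained background will not remove it. These layers are thin compared with the stacked membranes of paranodes and incisures, so they should soften the contrast without erasing it.

Paranodes and incisures should thus be clearly brighter than the compact internode, appearing as paired cuffs flanking the nodes and as funnel-shaped bands along a dimmer sheath, probably with some outlining and perinuclear signal. All three nanobodies should give this pattern, although their brightness may differ with affinity and labelling efficiency.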